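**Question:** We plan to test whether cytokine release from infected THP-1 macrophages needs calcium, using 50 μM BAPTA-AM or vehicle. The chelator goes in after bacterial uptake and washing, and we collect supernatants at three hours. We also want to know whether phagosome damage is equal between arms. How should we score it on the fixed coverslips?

**Best answer:** Unequal phagocytosis is the usual worry, but you treat after uptake. Consider instead that damage stains show proteins that the living cell had to deliver while drugged. When a treatment hinders the reporting of an event, the event itself seems rarer. In malaria screens, doses that harm liver cells can hide parasite killing, possibly because sick hosts stop clearing damaged parasites.

Your reporting step is recruitment to torn phagosomes. If it fails, you could blame a cytokine drop on reduced damage.

BAPTA-AM at your dose essentially abolishes galectin-8 recruitment even while damage persists, so use galectin-3, which still arrives. Count positive phagosomes per cell, subtract each arm's uninfected background, and compare within experiments. Score galectin-8 separately as a response. Because galectin-3 favours extensive damage, check release of preloaded dextran before claiming that small lesions are equal too.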